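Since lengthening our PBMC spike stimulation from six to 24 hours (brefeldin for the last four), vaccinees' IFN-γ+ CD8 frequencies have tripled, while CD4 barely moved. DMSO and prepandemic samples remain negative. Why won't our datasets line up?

The two protocols probably measure different things. My best bet is bystander activation. Twenty hours of free secretion lets IFN-γ from true responders drive MAIT, γδ and NK cells to make their own. Most MAIT cells express CD8, so that gate should suffer most. Your negative controls don't exclude this, because neither has a spike response to start it.

Alternatively, 24 hours allows more trimming and presentation of your peptides, assuming they are 15-mers. CD4 cells recognise these directly, whereas CD8 cells generally need shorter fragments. Your brefeldin window has also moved from hours 2 to 6 to hours 20 to 24, so you are sampling different stages of each response. Proliferation won't explain a tripling that early.

To separate these, run a few vaccinees at both durations from the same thaw. Gate live CD3+ singlets, then exclude TCRγδ+ and MAIT cells (Vα7.2+ CD161-high) before gating CD4 and CD8. If the gap closes, bystanders explain it. If doubt remains, block the IFN-γ receptor with 10 µg/ml anti-CD119 before stimulation, alongside an isotype control. Bystander IFN-γ should fall while true responses persist. If the gap survives, try optimal short spike epitopes matched to donor HLA, which should narrow it if processing is responsible.

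Don't pool the datasets or apply a correction factor, since the difference will vary by donor. I'd return to six hours for continuity and rerun key samples from spare vials. Otherwise, analyse the protocols separately, keeping each participant's visits on one. At 24 hours, always use those exclusions, as neither DMSO subtraction nor CD69 gating removes bystanders.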